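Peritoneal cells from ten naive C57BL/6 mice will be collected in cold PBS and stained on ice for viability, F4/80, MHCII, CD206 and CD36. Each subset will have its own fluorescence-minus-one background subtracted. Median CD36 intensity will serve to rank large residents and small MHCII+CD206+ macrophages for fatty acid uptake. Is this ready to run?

Unequal autofluorescence would worry most reviewers, but the separate backgrounds deal with it.

My concern is that a still picture is being asked to measure activity. Whatever stays put accumulates, whether or not much is happening. Adjacent sister astrocytes, for example, remain plentiful in mouse cortex after division has nearly ceased, probably because some never part.

Your picture captures only receptor sitting outside when the cells are chilled. MHCII-high macrophages display more after 20 minutes at 37 °C, possibly from internal stores. Whatever the mechanism, the draft will rank the subsets backwards: residents stain brighter, while the small cells take up more BODIPY C16. Revise it as follows.

1. Incubate one million cells for 20 minutes at 37 °C in 200 µl RPMI with 0.5 mM BSA, 5 µM BODIPY C16 and 5 nM TMRM.
2. Wash twice cold, stain the subsets and acquire at once.
3. Rank by BODIPY signal within each mouse.
4. Seek support from TMRM potential, intracellular CPT1A and any Cd36/Pparg transcript data, all of which should favour the small cells.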